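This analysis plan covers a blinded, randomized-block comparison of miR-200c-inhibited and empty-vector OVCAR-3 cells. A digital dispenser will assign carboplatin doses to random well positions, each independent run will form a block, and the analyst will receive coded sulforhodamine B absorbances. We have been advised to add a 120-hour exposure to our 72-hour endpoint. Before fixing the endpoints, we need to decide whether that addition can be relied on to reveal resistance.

Yes, it can in this system. Inhibiting miR-200c in OVCAR-3 gives greater than 10-fold carboplatin resistance by sulforhodamine B at 120 hours, although none is apparent at 72. Randomizing and blinding guard against bias, but cannot recover a difference that has yet to appear.

Every block will therefore contain plates fixed at dosing, at 72 hours and at 120 hours. Doses will reach low enough to bracket the later control IC50, and a block will be accepted only if its untreated wells keep growing to the final day.

The analyst will scale each line to its own untreated wells at each time and calculate IC50(inhibited)/IC50(vector) within blocks. Ratios will be combined on the log scale and presented with confidence intervals, separately for each exposure.

To account for growth, the analyst will also calculate GR = 2^[log(T/T0)/log(U/T0)] − 1, with T the treated signal, U the untreated signal and T0 the signal at dosing. If this removes the late separation, we will report a suspected growth effect. If the separation remains, we will report carboplatin resistance at 120 hours, whatever the earlier plates show.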